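Can a normal reading come from badly damaged machinery? In worms whose motor neurons are stimulated with light, mutants releasing little transmitter can still produce full-sized calcium peaks in muscle, probably because the muscle compensates by responding more readily. Their weakness shows as early fatigue during sustained stimulation.

Bloodstream trypanosomes likewise keep their growth rate and mitochondrial staining after losing most of the ATPase that maintains the organelle's voltage. They do become much more sensitive to a drug that restricts its fuel, possibly because too few enzymes remain to cope. Both standard readouts are satisfied by a remnant of normal function.

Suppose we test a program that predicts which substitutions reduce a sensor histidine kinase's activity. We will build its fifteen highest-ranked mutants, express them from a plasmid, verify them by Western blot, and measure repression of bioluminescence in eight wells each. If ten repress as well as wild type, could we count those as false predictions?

This benchmark scores a claim about an early step using a late one. A late step that is already at its limit stays there while the early one declines. Repression corresponds to the calcium peak or growth rate, so correct predictions of partial loss could be marked wrong, and the program underrated. Neither parallel's stress test is established for kinases.

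A fully repressed reporter is compatible with severe loss of kinase activity. Blots and additional wells can't exclude that, so measure autophosphorylation before scoring.

1. Record the ten as unresolved.
2. Purify them, along with wild type and a mutant with alanine at the phosphoaccepting histidine.
3. Incubate equal amounts with [γ-32P]ATP, run SDS-PAGE, and quantify label and protein.
4. Compare slopes within the linear range, in at least three repeats.
5. Count a prediction as false only if the rate is also normal.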